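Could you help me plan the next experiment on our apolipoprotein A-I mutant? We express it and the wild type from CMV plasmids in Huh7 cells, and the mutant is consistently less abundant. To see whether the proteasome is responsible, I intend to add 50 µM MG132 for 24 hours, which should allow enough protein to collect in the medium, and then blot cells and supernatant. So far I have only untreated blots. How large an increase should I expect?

You may well see a decrease. CMV does not shield a transcript from MG132, and such a long, strong treatment can lower the mRNA and cut protein severalfold in both cells and medium. When most protein leaves by secretion, blocking degradation does little to compensate.

1. Measure transgene mRNA for every sample you blot. Use DNase, controls without reverse transcriptase, and reference genes that stay stable at equal RNA input. Calculate the fold change as 2^(−ΔΔCt).
2. Try 1–10 µM for 2–8 hours against DMSO. Keep the mildest condition that builds up polyubiquitin while sparing viability and mRNA, and concentrate the medium to improve detection.
3. Quantify lysate, medium and insoluble pellet. If protein and mRNA both fall, the blot is inconclusive, so run a short chase.
4. Include an unrelated reporter in the same vector to reveal promoter-level or global effects.
5. Confirm with epoxomicin. Slower loss with both drugs in viable cells supports proteasomal degradation.

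The reversal is thinly documented, and some cells increase CMV expression, so let your own RNA measurements settle the direction.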